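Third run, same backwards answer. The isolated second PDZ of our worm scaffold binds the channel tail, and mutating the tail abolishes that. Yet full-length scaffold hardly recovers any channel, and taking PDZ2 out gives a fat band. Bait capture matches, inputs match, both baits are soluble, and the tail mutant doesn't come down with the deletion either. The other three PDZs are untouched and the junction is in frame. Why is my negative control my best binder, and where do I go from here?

Most likely the full-length scaffold is autoinhibited, and removing PDZ2 opens it so that other PDZs can bind the tail. Wild type is then a low, masked baseline, and the sites you expose outweigh the one you remove. Your controls argue for real, tail-dependent binding. Isolated PDZ2 shows that this domain can bind, but not that it is the only one or that it does so in the intact protein.

Less likely, the deletion makes the scaffold oligomerise, giving it extra avidity for a multimeric channel, or lets an endogenous PDZ protein bridge the two.

First, test PDZ1, PDZ3 and PDZ4 individually against wild-type and mutant tails, with PDZ2 as the positive control. Include adjacent pairs, since some PDZs only fold or bind in tandem. Then mutate each carboxylate-binding loop in turn in the deletion construct. A mutation that removes the fat band identifies your site, but combine them if several PDZs bind.

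Alongside, make a PDZ2 groove mutant in the full-length protein. If binding rises and the mutant domain still folds, that groove probably holds the scaffold shut, perhaps by gripping its own C-terminus, so check for a PDZ motif there. If binding stays low, suspect another PDZ2 surface or the spacing, and swap in an unrelated PDZ to distinguish them. Before claiming that the scaffold opens, test an independent opening mutation with and without the deletion. Once it is open, losing PDZ2 should leave binding unchanged or lower.

If no domain accounts for it, use purified proteins to test for direct binding and SEC-MALS to check oligomerisation. For now, use the tail mutant as your negative control.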